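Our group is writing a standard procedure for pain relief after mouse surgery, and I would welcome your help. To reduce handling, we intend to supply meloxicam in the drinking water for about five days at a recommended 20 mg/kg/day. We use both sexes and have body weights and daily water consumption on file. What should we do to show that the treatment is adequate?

Start by replacing that regimen. It can damage the gut and make mice seriously ill, females particularly, while leaving daytime concentrations below the estimated therapeutic range. Work through these steps with your veterinarian.

1. Screen each candidate against the light phase, when mice drink little. The share remaining without intake is 0.5^(hours ÷ half-life). Meloxicam halves about every 2.3 hours, leaving around 3% after twelve, however good the consumption records look.
2. Choose something with evidence of steady levels from water, such as carprofen, and confirm pain relief for your operation. Provide separate analgesia for surgery and the first hours afterward.
3. If the regimen is untested, measure plasma in both sexes at lights-on and just before lights-off, early and late in the course. Morning sampling alone conceals the trough.
4. Examine the stomach and small intestine histologically. Lesions are patchy, and normal nesting or grimace scores cannot exclude them.
5. Include treated, unoperated animals, because drug effects on grip, running or temperature can resemble pain.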